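It would be easy to read a blob-shaped bead track as a molecular motor that isn't spinning. Yet many such motors are, and keeping only clear circles can favour slow ones and lower the estimated speed, without spoiling the kinetic fit.

My other reading concerns claudin-23, a cell junction protein. From colon cells, it can appear far above its expected position on a blot, probably as detergent-resistant assemblies. Ignore high bands and it goes undetected. In both, failing to match a template gets confused with not existing.

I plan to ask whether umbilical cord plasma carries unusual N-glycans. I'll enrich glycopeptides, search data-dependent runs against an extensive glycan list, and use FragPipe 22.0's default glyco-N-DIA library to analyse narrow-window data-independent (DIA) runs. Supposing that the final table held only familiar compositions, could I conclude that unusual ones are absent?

That table is also screened for familiarity, and a screen of that sort returns a conventional picture whatever goes in. Glycans missing from the UniMod database are my blobs and high bands. I could declare cord plasma unremarkable after my own search had found otherwise.

So I couldn't conclude absence. The workflow exports only glycans with UniMod identifiers, shedding roughly 45% of plasma identifications, and extra runs won't rescue them. I'll compare peptide-glycan pairs before and after export, looking for compositions that vanish. For greater depth, I'll search the DIA spectra directly in Byonic with MS1-derived precursors, then inspect the Y ions and monoisotopic assignment of each unusual hit.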